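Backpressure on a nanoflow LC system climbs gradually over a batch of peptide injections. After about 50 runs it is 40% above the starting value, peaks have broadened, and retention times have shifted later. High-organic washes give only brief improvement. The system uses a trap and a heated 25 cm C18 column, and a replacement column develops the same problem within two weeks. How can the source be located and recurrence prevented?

The samples are most likely carrying material that fouls the flow path, since a new column fails the same way. Suspect fine particles or cleanup beads first, then undigested protein, lipids or DNA. Contaminated solvent and valve wear debris are less likely.

Locate the restriction by recording pressure at fixed flow, solvent composition and temperature while removing the emitter, column and trap in turn, depressurizing before each disconnection. Compare each pressure drop with a clean part's. Verify the heater too, since cooling raises pressure and retention. Then run a day of blanks on a fresh trap. Stable pressure implicates the samples, whereas a continued climb implicates the solvents or LC.

For particles, spin reconstituted peptides at 16,000 to 20,000 g for 10 minutes and leave the bottom few microliters behind. With magnetic beads, add a second magnet transfer. Check digestion on a gel, and remove lipids and detergents by SP3 or S-Trap, treating viscous lysates with nuclease first. Desalt offline on C18, eluting with 40 to 50% acetonitrile to leave hydrophobic material behind, and inject at most 1 µg.

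Replace the trap along with the column, because a fouled trap can contaminate its successor. If blanks also raise pressure, replace solvents and bottles, and inspect the rotor seal and needle seat. Log starting pressure for every run and investigate at a 15% rise, while the column is still recoverable.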